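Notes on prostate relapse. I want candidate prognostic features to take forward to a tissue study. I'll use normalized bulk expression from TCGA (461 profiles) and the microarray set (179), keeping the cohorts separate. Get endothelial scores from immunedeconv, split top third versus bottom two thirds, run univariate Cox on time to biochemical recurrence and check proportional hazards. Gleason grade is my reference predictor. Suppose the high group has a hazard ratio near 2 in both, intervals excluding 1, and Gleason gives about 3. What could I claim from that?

The obvious reading is that a high endothelial score marks earlier biochemical recurrence. Provided the proportional hazards checks pass, men in the top third have about twice the recurrence hazard of the rest. Seeing that in two separate cohorts on different platforms, with a cutoff chosen beforehand, makes chance or a platform quirk unlikely.

What could undo it is the score's relationship with grade. Higher-grade tumours may be more vascular, so the score could partly repeat what Gleason already tells me. That would matter if I claimed independent prognostic value or said that vessels drive relapse, neither of which a univariate model can establish. But my aim is to select candidates, and a feature that tracks grade can still be prognostic. Whether it adds information is a question for a model containing both. Nor does Gleason's larger hazard ratio disqualify it, since the size of each ratio depends on how the predictor is grouped.

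So the reading holds at the level I need. I can claim that a high expression-derived endothelial score is reproducibly associated with roughly double the unadjusted hazard of biochemical recurrence, in cohorts where Gleason behaves as expected. That justifies taking endothelial abundance into the tissue study, where I'll measure it directly with CD31 or CD34 staining and assess it alongside grade.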